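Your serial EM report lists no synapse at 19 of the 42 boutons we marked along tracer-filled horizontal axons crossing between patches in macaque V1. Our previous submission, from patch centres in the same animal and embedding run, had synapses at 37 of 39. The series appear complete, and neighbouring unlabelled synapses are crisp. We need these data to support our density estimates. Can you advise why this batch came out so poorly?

The batch is probably sound, and the likeliest explanation is that many swellings between patches do not form synapses. On superficial pyramidal axons in cat V1, nearly all boutons within patches are synaptic, but many swellings on the straight linking segments contain mitochondria and no vesicles. Your macaque axons may well be similar, though that needs checking. Complete series, crisp neighbouring synapses and a shared embedding run all argue against a preparation fault. The difference between your batches, 55% against 95%, is also far beyond ordinary counting noise.

The quickest check is to have the 19 negatives rescored blind, mixed with positives from both submissions. Profiles with mitochondria or transported material but no vesicle clusters or apposed postsynaptic density would support a nonsynaptic interpretation. If reaction product obscures the vesicles, judge by the cleft and postsynaptic side, and tilt any obliquely cut contacts. Also compare the light micrographs, since linking swellings are often very small and the fraction probably depends on which you marked, and check whether the negatives come mostly from one or two axons.

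For your density estimates, keep all 42 and apply separate corrections to your light microscope counts: about 0.55 between patches (95% interval roughly 0.40 to 0.69, possibly wider if few axons were sampled) and 0.95 within them. Using the patch value throughout would overstate synaptic bouton density between patches by about 70%.

Before generalising, sample both regions along the same axons, ideally in a second animal, using one marking criterion. If the difference holds, it deserves reporting as a finding.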